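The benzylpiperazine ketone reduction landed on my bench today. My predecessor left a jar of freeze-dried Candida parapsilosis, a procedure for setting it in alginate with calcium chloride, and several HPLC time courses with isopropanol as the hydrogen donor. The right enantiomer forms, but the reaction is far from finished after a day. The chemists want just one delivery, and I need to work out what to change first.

Time courses like these come from the cells and their gel together, so the ion that sets the alginate is one of my reaction variables. With this yeast, zinc can push a slow ketone well beyond what calcium allows, even when the substrate carries amines. I would have feared poisoning the catalyst, but the penalty shows up with repeated reuse, and I need one run.

I will harden half my slurry in 2% w/v zinc chloride for 12 hours and half in calcium chloride, then wash both. Support for this is thin, so their conversion over 24 hours and their enantiomeric excess will decide it.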